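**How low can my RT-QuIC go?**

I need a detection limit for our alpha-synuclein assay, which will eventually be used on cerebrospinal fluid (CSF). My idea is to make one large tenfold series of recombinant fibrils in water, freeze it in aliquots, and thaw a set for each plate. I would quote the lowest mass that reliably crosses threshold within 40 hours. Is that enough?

**Best answer**

That would give you a limit for thawed fibrils in water, which may not apply to anything else. Freezing water dilutions markedly shortens lags in one version of this assay, and does so most at the dilute end. With a fixed cutoff, that could turn a late well positive and flatter your limit. The same fibrils in CSF show no apparent change through five cycles.

Make your tenfold series in seed-negative CSF, and give every level the freezing history your samples will have. Never fill a gap in a thawed series with a fresh dilution unless you have shown that the two behave alike.

CSF also matters in its own right, speeding seeding in one assay and strongly inhibiting it in another. Identical doses can cross threshold hours apart in different donors' fluid. Spike one low dose into several donors' negative CSF beside water, include unseeded wells, and extend your cutoff if the slowest needs it. Avoid bloody fluid, since even slight contamination adds several hours.

Then repeat the series in those donors' CSF and quote the range of limits, stating the diluent and number of thaws.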